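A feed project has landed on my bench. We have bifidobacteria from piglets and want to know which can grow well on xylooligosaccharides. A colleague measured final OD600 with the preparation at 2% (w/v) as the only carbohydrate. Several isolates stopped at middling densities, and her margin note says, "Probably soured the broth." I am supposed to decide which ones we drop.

Before discarding anything, I want to know whether these isolates grow better on less sugar. Final biomass can crest well below 2% and then slide, by enough to change a grade. That evidence is slim and concerns a different oligosaccharide, so I have to find our optimum myself.

The middling isolates and a reliable utilizer will each get 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, with equal inocula, the same broth strength, and sugar-free and lactose controls. I'll track biological triplicates for three days in case the first plateau is temporary. From the blank-corrected final ODs I'll find each peak, verify it in a separate experiment, and work out 1 − (OD at 2% / peak OD). My recommendation will show both yields, their concentrations and whether the verdict changes.

Souring remains a guess. If acid simply capped growth, extra sugar would leave yield level. Should yield fall instead, I'll measure pH before and after growth, assay the remaining sugar, run lactose over the same range and order the preparation from another supplier.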